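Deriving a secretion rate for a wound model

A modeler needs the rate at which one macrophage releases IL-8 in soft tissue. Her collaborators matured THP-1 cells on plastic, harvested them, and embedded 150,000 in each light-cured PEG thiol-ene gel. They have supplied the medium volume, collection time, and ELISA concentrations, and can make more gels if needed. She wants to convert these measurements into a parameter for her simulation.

If a fraction f of N embedded cells survives, each secreting at rate q, then volume V reaches concentration C = qfNt/V after time t, neglecting losses. Dividing CV by Nt therefore yields only qf.

Photoencapsulating finished macrophages can make f small, and arithmetic cannot correct for injured survivors. Monocytes tolerate curing better, so encapsulate them first, apply 200 nM PMA for 72 hours, and wash. Confirm macrophage markers, count viable cells, and use q = CV/(fNt).

Evidence is limited and varies across laboratories, so measure f under both orders.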